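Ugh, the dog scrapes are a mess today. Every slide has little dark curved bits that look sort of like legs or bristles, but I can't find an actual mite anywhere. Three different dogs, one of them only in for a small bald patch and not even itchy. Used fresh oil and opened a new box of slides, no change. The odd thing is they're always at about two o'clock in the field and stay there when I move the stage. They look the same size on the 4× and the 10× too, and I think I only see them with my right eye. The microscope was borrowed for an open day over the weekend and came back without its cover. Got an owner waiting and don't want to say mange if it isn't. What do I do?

Those bits are almost certainly eyelashes or fibres in the right eyepiece, picked up at the open day. Anything on the slide would move with the stage and grow when you change objective. To confirm it, rotate the right eyepiece while looking through it, and they should turn too. If it won't rotate, swap it with the left and see whether they follow.

With the owner waiting, just read the slides with your left eye. Scan the whole coverslip at 4× and then 10×, with the condenser diaphragm partly closed so pale mites stand out. Count only mites, recognisable parts or eggs that move with the stage.

If there are none, you can say, "We found no mites today, although a scrape can miss them." For the small, non-itchy bald patch, make sure you have a deep scrape, with the skin squeezed and slight capillary bleeding, plus a hair pluck for Demodex. If those are clear, consider a Wood's lamp examination and fungal culture for ringworm. Sarcoptes is often missed on scrapes, so an itchy dog with affected ear margins, elbows or hocks may still warrant a treatment trial.

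Afterwards, take the eyepiece out, loosening any retaining screw, and cover the open tube. Use a rubber blower on both ends, then wipe the outer glass with lens tissue barely dampened with lens cleaner. Sharply focused debris is often on the underside or on the measuring graticule, if there is one. If it is sealed between the lenses, borrow a matching eyepiece and have yours cleaned professionally. If the bits stayed on the right after swapping, they are in the head, which is also a job for a technician.

Recheck all three dogs' slides before discarding them, and correct any notes that mention possible mite parts. A clean plastic bag will keep the dust off until the cover turns up.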